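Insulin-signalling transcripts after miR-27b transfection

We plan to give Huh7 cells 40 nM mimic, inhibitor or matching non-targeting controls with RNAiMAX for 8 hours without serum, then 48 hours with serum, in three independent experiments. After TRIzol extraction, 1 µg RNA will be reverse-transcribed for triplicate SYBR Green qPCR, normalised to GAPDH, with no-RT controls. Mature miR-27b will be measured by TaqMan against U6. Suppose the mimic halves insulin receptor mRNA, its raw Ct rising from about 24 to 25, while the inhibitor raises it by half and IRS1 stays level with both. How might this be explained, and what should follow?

Let's start with what we are dividing by. If the mimic doubled GAPDH, we would see an apparent halving of insulin receptor mRNA with no real change. But the receptor's raw Ct rises by one cycle from equal RNA input, which is itself about a halving. IRS1 also stays level against GAPDH, so neither a shifting reference nor generally poorer reverse transcription fits.

Next we ask whether the transfection effects really cancel. Lipid and serum withdrawal can both alter insulin signalling, but the matching controls receive both. Sequence-specific off-target effects would not cancel, and 40 nM mimic can produce them. However, we would then need the inhibitor to have a separate artefact moving the same transcript in the opposite direction, which is much less likely than both acting through miR-27b.

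We should treat the TaqMan result as a rough delivery check, because it includes mimic trapped in endosomes, and inhibitor can interfere with detection. Our interpretation does not depend on that fold change.

The likeliest explanation is that miR-27b lowers insulin receptor mRNA in Huh7 cells and that endogenous miR-27b already restrains it, plausibly by destabilising the transcript through its 3′ UTR. To distinguish direct from indirect regulation, we should test that UTR in a luciferase reporter with intact and mutated seed sites. We should then measure receptor protein and insulin-stimulated AKT phosphorylation, and blot IRS1 too, since level mRNA does not exclude translational repression.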